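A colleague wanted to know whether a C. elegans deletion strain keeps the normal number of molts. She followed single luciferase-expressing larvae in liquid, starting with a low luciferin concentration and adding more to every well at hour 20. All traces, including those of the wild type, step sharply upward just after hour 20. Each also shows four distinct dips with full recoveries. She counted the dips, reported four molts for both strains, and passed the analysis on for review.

Her count stands. A sudden increase deserves attention when it occupies the place of an expected dip, since the animal may have entered a molt and failed to shed its pharyngeal cuticle. Counting dips would then leave out an attempted molt, and the review would call for head microscopy on animals taken from the assay wells.

Here the increase follows the addition of luciferin. It occurs at the same clock time in every well, controls included, and every animal still has all four dips. Extra substrate accounts for the extra light, and nothing in these records calls for recovering worms.

The routine analysis can therefore go ahead. She should number the dips consecutively in each trace and judge each against the feeding signal around it, since the baseline differs before and after the addition. The figure should mark hour 20, and the methods should give the medium and both luciferin concentrations. With those details included, she can report that the deletion strain completes four molts under these conditions.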